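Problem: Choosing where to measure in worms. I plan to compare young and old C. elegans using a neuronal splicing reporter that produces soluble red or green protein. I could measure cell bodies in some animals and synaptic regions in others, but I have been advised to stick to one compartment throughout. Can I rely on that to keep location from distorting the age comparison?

Yes. Holding the compartment fixed removes the mismatch in location between your groups. Without that precaution, a regional difference can look like altered splicing. Some cacophony reporters in fly motor neurons favor the dominant exon more at terminals than at cell bodies, although your worm reporter might be uniform. Combine regions only if both, imaged in the same neuron type in a few worms with matched, unsaturated settings, agree closely enough for your question. For this experiment, measure cell bodies at both ages and state that site with each ratio.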